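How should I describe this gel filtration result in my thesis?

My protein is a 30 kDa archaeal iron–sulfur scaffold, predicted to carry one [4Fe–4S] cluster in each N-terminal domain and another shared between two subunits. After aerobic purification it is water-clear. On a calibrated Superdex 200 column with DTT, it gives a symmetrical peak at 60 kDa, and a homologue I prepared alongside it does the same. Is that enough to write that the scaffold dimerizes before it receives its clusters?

Not yet. You have shown that the cluster is missing, but its site may still be occupied. A colorless ion such as zinc can tie together the cysteines of two subunits and make a monomeric protein run entirely as a dimer. DTT only deals with disulfides, peak shape says nothing about the linkage, and your homologue could have collected the same metal.

Here is how to decide.

1. Chelate thoroughly, as everything else depends on it. Leave the protein in 100 mM dipicolinic acid with 25 mM MOPS at pH 7.0 overnight at room temperature. Don't count on a quick EDTA wash.

2. Inject equal concentrations of stripped and original protein onto your Superdex in degassed buffer with reductant. Movement from 60 toward 30 kDa implicates a metal.

3. Change the shared-site cysteines to alanine and verify folding by CD or NMR. A mutant that runs at 30 kDa regardless of chelation places the bridge there. Separately, delete the N-terminal site to see whether the shared site is sufficient for pairing.

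4. Clear away the chelator. Under anaerobic conditions, give the monomer 5 mM DTT plus as much as a twelvefold excess of ferric chloride and sodium sulfide overnight, then desalt and rerun it. A colored dimer should return, although conversion of only around half is reasonable. The alanine mutant should remain single.

5. Quantify iron and acid-labile sulfide without delay, since the shared cluster may last only hours. If the monomer has no cluster, clusters per dimer = (bulk iron per two subunits)/(4f), with f the dimeric fraction of protein. Subtract the N-terminal clusters to estimate bridging occupancy. If your monomer is colored too, assay the isolated dimer instead.

If everything agrees, write that the apo scaffold is a monomer that dimerizes upon cluster binding in vitro. The precedent is slim and the metal unidentified, so check metal content on both sides of step 1. If the mutant and demonstrably metal-free protein both stay dimeric, you probably have a true interface.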